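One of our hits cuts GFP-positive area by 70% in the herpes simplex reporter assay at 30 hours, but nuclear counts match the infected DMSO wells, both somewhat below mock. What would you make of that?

It looks like a real hit worth following up. Matching nuclear counts argue against cell loss explaining the drop, and both being below mock is expected, since HSV stops cells dividing and detaches some. The lack of rescue isn't worrying either, because a compound can block spread without saving the cells already infected.

My best bet is partial inhibition of replication or spread, since 30 hours allows more than one round. The next possibility is that it just dims the reporter, by reducing host transcription or translation or by interfering with fluorescence, so cells slip below your threshold. Third, it could be mildly toxic or cytostatic, with that loss offsetting any protection from the virus.

Start with the images you have, scoring the percentage of green cells and their intensity, since rounding or reduced fusion can also change area. At low MOI, fewer foci suggest a block at entry or early gene expression, while the same number of smaller foci suggests a block in replication or spread. Normal-sized but dim foci point towards the reporter.

The deciding experiment is a virus yield assay. Run about eight threefold dilutions alongside DMSO and acyclovir, infect at an MOI of around 0.01 to 0.1, wash off the inoculum and harvest at 30 hours. Titre by plaque assay on Vero cells, diluting enough to avoid compound carryover. Treat uninfected cells in parallel for nuclear counts and ATP, ideally looking for at least a tenfold gap between antiviral and toxic concentrations. If titring isn't practical, stain for a late protein such as gC.

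If GFP falls but titre doesn't, test the compound on cells expressing GFP constitutively to look for a reporter effect. If titre falls too, confirm with fresh powder, then add it at 0, 2, 4 and 8 hours in a high-MOI infection to see which stage it acts on.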